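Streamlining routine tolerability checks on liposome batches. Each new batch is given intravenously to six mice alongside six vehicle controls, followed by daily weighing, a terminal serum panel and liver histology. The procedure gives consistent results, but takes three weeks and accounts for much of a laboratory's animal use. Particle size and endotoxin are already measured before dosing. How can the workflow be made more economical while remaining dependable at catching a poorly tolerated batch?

I would release routine batches on in vitro criteria and reserve mice for changes in composition, supplier or process, borderline results, and periodic audits, perhaps every tenth batch.

Alongside size and endotoxin, measure polydispersity, zeta potential, pH, osmolality, lipid content and degradation, residual solvent and any free drug. Add hemolysis and complement or whole-blood cytokine assays against a reference batch. Set limits from historical data, then run both workflows on several batches, confirming that the bench panel rejects known-bad or deliberately degraded material.

If every batch must be tested in animals, dose several together against one vehicle group, using three or four mice each if historical variability allows. Keep weights and serum chemistry, and bank fixed liver for sectioning only when flagged. Agree any changes to regulated release testing beforehand.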